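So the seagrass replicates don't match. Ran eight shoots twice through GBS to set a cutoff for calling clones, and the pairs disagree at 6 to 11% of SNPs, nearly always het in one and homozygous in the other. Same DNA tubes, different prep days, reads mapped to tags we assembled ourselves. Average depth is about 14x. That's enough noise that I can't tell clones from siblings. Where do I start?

Start by plotting mismatch rate against the lower depth in each pair. This looks like allele dropout, and a 14x average hides many thin calls.

- If mismatches fade with depth, it's undersampling. Require 15 to 20 reads and GQ of at least 30 per genotype.
- If they persist, especially with one prep day showing fewer hets, suspect low library complexity. Reprep with more, cleaner DNA and fewer PCR cycles.
- If the same tags keep failing, suspect collapsed paralogs. Drop those with excessive depth or consistently skewed allele balance.

Aim for about 1 to 2% mismatch, then set the clone cutoff just above your worst replicate pair. If too few SNPs survive, compare opposite homozygotes instead, which should be nearly absent between clones but present between siblings.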